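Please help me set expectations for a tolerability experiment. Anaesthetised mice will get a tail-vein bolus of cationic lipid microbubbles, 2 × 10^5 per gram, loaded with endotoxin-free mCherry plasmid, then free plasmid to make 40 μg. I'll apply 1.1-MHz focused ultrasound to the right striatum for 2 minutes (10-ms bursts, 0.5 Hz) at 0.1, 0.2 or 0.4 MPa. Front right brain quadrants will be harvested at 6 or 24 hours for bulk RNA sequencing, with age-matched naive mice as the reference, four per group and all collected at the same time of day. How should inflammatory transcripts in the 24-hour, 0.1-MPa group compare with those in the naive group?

My expectations for ultrasound tolerability come from ordinary, near-neutral contrast bubbles, and they rely on the injected material being fairly inert. Cationic lipid with bacterial plasmid might not be, since DNA can activate TLR9 and cGAS without any endotoxin, and naive mice share none of that exposure.

So how much is there? A 25 g mouse receives five million bubbles, which I estimate carry roughly a microgram of shell lipid or less. Strongly inflammatory lipoplex injections typically involve around a hundred times more. Most of the 40 μg of DNA will be free, degraded within minutes and cleared largely by the liver. Any resulting cytokine pulse, like the effects of brief anaesthesia, should have mostly faded by 24 hours.

Could the sonication itself injure vessels? The mechanical index is about 0.1, where I expect gentle, stable oscillation with little or no barrier opening. A response in scattered transfected endothelial cells would also be heavily diluted in a whole quadrant.

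I therefore expect inflammatory transcripts such as Tnf, Il1b, Ccl2 and Gfap to be at or near naive levels in the 24-hour, 0.1-MPa group. That would support tolerability at the tissue level. Any clear rise is likelier at 0.4 MPa, particularly at 6 hours.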